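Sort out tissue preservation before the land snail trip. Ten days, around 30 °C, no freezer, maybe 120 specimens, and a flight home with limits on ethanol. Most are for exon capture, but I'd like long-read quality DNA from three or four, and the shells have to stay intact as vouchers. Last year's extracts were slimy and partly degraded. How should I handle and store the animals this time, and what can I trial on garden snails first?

My best plan is to preserve thin slices of foot on the day of collection, dry the shells separately and bring the long-read animals home alive if permits allow. Last year's slime was probably mucus polysaccharide, and the degradation probably came from slow preservative penetration.

1. I'll arrange collecting, export and live import permits now, and check the airline's ethanol rules.

2. For exon capture, I'll dip each snail in water at about 70 to 80 °C for 10 to 60 seconds, depending on size, then ease the body out of the intact shell. Overnight drowning is out because it degrades DNA. Shell and tubes get matching numbers, with pencil labels inside.

3. I'll wipe off the mucus and put 2 to 3 mm slices in ten volumes of 95% undenatured ethanol, kept shaded and changed after a day. Two 1 ml fills each comes to about 250 ml, and I can drain the tubes for the flight and refill at home. Duplicates go in DESS (20% DMSO, 0.25 M EDTA, saturated salt, pH 8), which becomes my main preservative if ethanol is unavailable.

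4. For long reads, I'll keep six snails dry, ventilated and cool so they aestivate, then snap-freeze unheated tissue at home. If live import is refused, a dry shipper is best, with fresh, unheated foot snips in DESS as the cheap fallback.

5. I'll extract with 2% CTAB, 1.4 M NaCl and proteinase K, followed by chloroform, to remove the mucus. Long-read preps need wide-bore tips and no vortexing.

For the trial, I'll take unheated foot snips from six garden snails, then heat-treat the animals and sample again. Both sets get split between ethanol and DESS for two weeks at 30 °C, including a day drained for the ethanol tubes, against fresh-frozen controls. I'll compare Qubit yield, purity and fragment size, aiming for mostly above 10 kb for capture and 40 kb for long reads. Practising on snails near my target size will also settle the dip time before I risk a voucher.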